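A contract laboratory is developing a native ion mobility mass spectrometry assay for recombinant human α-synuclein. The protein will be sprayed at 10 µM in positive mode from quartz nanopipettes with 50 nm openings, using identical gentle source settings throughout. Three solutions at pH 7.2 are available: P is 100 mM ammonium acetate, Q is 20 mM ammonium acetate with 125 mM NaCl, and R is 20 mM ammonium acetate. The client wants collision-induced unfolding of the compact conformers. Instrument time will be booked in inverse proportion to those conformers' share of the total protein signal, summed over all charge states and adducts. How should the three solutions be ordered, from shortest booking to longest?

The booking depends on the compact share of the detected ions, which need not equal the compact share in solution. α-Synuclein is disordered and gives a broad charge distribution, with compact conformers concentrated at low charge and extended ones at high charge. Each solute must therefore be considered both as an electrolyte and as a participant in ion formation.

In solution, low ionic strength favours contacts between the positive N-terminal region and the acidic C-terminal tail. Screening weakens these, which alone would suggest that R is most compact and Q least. The source settings are gentle and identical throughout, which matters because such conditions are meant to carry solution populations into the gas phase with little rearrangement. Is there then any reason to exempt a solute from the screening argument? Volatility is not one, as ammonium acetate is fully present in the pipette. R has an ionic strength near 20 mM, P near 100 mM and Q near 145 mM, so the contacts should weaken in that sequence. The 50 nm openings should keep Q's spectrum resolvable, but they do not undo its screening.

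As for ion formation, retained sodium might draw the chain together again. The size of that effect could not be calculated from these facts; the limited experimental evidence for this protein suggests that it is slight. Saltier solutions tend to give higher charges and more extended ions despite the adducts, as a quick mobility comparison would make visible.

The forecast from shortest booking to longest is R, P, Q. Compact ions may be almost absent in Q, so take one trial acquisition per solution to set the actual durations.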